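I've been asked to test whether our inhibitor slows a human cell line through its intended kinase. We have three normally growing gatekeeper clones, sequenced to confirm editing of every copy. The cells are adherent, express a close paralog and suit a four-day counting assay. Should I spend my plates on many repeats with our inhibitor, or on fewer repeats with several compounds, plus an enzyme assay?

Leftover wild-type alleles would be most people's concern, but the sequencing excludes them.

What bothers me is judging an altered part by the performance of the whole. A system can keep performing by shifting work elsewhere. Activated dendritic cells do this in galactose: glycolysis drops, respiration rises, and their energy sensor registers no shortage.

A gatekeeper substitution can halve kinase activity and leave growth intact, probably by shifting work to another kinase. If my clones depend on the paralog and our inhibitor reaches it, they could look no more resistant than the parent, or less so. More repeats would only make me more confident in a mistaken off-target verdict. I don't know that these cells behave this way, so I need to check.

I'll take the second option. First I'll compare mutant and wild-type phosphorylation of a separate substrate at matched enzyme amounts. Beside our compound I'll plate a selective paralog inhibitor, another target inhibitor that the mutant resists and that leaves the paralog alone, and an unrelated drug. Extra sensitivity to the paralog inhibitor, without any to the other two, would point to compensation.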